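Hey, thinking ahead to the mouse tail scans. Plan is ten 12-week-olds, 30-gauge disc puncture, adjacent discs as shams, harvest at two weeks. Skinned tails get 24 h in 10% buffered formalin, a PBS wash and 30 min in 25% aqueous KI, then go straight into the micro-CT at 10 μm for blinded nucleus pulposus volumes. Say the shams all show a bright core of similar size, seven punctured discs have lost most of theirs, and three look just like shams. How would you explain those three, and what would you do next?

The bright, consistent sham cores show that 30 minutes gets iodide into intact discs. Poor penetration would also make cores look smaller, so it can't explain three normal ones.

Most likely those punctures missed the nucleus or didn't fully cross the annulus, which is easy in a disc this small. A track that sealed with little extrusion is also possible. I'd check the surgical records to confirm you scanned the right level, then section those three with their shams and stain with safranin O, looking for the track and its depth. Keep all ten in the main analysis, and use a depth stop and imaging guidance next time.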